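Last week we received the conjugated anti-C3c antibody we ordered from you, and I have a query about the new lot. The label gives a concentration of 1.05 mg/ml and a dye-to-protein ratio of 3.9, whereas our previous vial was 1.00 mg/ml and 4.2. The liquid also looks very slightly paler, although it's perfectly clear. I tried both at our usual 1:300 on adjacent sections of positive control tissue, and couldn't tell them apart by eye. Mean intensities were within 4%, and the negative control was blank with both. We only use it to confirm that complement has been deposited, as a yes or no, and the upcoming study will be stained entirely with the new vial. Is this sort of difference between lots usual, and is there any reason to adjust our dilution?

Yes, that is ordinary variation between lots, and I'd stay at 1:300.

The new vial has 5% more antibody and about 7% less dye per antibody, so the total dye concentration is only about 2% lower. Both labelling ratios are typical for a fluorescent antibody, and a slight difference in colour is no concern in a clear solution that stains properly.

Your comparison on adjacent sections was the right check. A 4% difference in intensity is within normal section-to-section variation and won't matter for a yes or no readout, particularly with a blank negative control and one lot used throughout the study.

Record the lot number with your comparison, store the vial in the dark as directed on the datasheet, and go ahead with your usual positive and negative controls in each run.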